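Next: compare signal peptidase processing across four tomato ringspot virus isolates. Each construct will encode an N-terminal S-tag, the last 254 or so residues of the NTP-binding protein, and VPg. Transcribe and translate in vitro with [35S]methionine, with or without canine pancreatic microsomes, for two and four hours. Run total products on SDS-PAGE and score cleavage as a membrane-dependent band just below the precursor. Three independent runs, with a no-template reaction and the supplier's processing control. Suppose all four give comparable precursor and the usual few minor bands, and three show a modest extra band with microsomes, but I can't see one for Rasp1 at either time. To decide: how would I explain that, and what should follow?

In vitro translation labels everything containing methionine, including products of internal initiation and premature termination. These run below the precursor, in the same region as the cleaved protein. Cleavage is therefore visible only if it adds enough signal to stand out from that background.

Could one of those minor bands be hiding a Rasp1 product? It easily could. The band is modest even in the other three isolates, so a severalfold lower yield or a small mobility difference could bury it. The no-template lane lacks these template-derived products, the supplier's control only shows that the microsomes work, and repeats will reproduce the same overlap.

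Record Rasp1 as "cleavage not detected in total products". It may be processed less efficiently or not at all, and this gel cannot distinguish those.

Next, pull down through the N-terminal S-tag to remove internally initiated products, and compare reactions with and without microsomes on a longer gel, alongside a positive isolate. Confirm any emerging band with a signal peptidase inhibitor before attributing resistance to Rasp1's sequence.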